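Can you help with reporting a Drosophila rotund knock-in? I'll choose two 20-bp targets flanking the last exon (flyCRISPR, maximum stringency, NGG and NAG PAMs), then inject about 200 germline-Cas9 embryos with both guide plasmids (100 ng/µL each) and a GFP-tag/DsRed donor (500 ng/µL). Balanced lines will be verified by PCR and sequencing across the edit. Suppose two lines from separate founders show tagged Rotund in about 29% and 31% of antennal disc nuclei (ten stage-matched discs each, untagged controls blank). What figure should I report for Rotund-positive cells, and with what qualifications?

Off-target cutting is possible, but to distort this figure a stray mutation would have to change the proportion of cells expressing Rotund, and do so similarly in two separate founders. Shared guides could hit the same secondary site, yet your stringent selection makes that unlikely, and outcrossing during balancing removes many unlinked changes. Sequencing the edit doesn't exclude distant mutations, but agreement at 29% and 31% leaves little reason to suspect them.

What the tag counts deserves a sentence in your report. A last-exon tag labels every isoform sharing that end, and the rotund locus also encodes Roughened eye. That product is associated with the eye portion of the disc, so it should contribute little if you counted only the antennal field. Rotund is also expressed in a regional pattern, so the percentage applies to the stage and area you scored, and very weakly expressing nuclei may fall below detection.

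Report about 30%. You could write: "Endogenously tagged Rotund was detected in approximately 30% of antennal disc nuclei (29% and 31% in two independently derived lines, ten stage-matched discs each), with no signal in untagged controls." Add the between-disc standard deviation for each line, since 29% to 31% is not a confidence interval. State the stage, counting boundary, threshold, zygosity and whether the DsRed cassette remained, and note that verification covered the edited locus. You don't need a numerical correction or genome-wide sequencing to support this figure.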